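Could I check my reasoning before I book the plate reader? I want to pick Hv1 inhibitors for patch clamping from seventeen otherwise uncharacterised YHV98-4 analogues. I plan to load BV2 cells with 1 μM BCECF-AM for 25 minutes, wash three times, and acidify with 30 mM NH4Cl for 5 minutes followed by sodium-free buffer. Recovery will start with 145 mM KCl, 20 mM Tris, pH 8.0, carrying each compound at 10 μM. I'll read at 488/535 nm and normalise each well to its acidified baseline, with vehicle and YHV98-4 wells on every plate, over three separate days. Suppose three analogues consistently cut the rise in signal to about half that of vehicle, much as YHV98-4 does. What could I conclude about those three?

BCECF fluorescence at 488/535 nm rises with cytosolic pH, but also depends on the amount of dye and on anything absorbing or emitting at those wavelengths. Because the compounds arrive after the baseline reading, normalisation cannot remove their optical effects.

Could an inactive analogue therefore halve the rise? If vehicle doubles the signal, it would need to remove a quarter of the total fluorescence. At 10 μM over a few millimetres, that requires a strongly coloured compound, while collisional quenching is negligible at this concentration. Close analogues of a small drug-like inhibitor are unlikely to qualify unless they carry a new chromophore. Compound fluorescence would add signal, tending to hide hits. Adding each hit to free BCECF in recovery buffer is a cheap check.

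Without Hv1, some recovery would still occur through proton leak and entry of uncharged Tris. However, sodium-free conditions suppress sodium-dependent acid extrusion, while high potassium and the outward proton gradient favour Hv1 opening. The background is shared with vehicle wells, and the response to YHV98-4 supports a substantial Hv1 contribution. An analogue could reduce the signal by another route, such as membrane damage, but that is less likely than retained activity in this series, and patch clamping will distinguish them.

The reasoning holds. The three analogues reduce pH recovery about as much as YHV98-4 at 10 μM, are probably Hv1 inhibitors, and are sensible choices for patch clamping. Direct block, selectivity and relative potency remain to be established, particularly since half the signal need not mean half the current.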